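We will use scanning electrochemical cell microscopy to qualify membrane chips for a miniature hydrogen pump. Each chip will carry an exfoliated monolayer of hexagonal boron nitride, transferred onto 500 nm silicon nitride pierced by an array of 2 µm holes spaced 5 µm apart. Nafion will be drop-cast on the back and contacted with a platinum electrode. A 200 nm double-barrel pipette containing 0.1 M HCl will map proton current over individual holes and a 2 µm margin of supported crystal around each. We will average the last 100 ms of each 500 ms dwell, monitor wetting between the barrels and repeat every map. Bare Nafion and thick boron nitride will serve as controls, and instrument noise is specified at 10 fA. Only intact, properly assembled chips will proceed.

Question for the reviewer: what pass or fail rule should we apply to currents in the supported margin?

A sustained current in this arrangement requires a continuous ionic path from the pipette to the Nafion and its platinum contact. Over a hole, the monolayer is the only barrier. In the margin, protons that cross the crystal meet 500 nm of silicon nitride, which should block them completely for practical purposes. But does the crystal lie flat on the nitride everywhere? Transferred monolayers commonly wrinkle, and a wrinkle leaves a cavity beneath it. If that cavity reaches a hole containing hydrated Nafion, it could hold water and carry protons sideways after they cross intact crystal. A sound chip might then show a repeatable line of current in its margin. The line could even come from a neighbouring hole outside the map, and so appear unconnected to the hole being tested. Rejecting every margin signal would risk discarding good chips.

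I would require background current only on flat, properly wetted support more than one meniscus width from the rim, taking the threshold from the scatter on your thick boron nitride control. Where excess current recurs in both maps, image the coated chip by atomic force microscopy over a field that includes the neighbouring holes. Pass the margin if the activity follows a wrinkle back to any hole. Fail the chip if reproducible current lies on flat support or has no such connection.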